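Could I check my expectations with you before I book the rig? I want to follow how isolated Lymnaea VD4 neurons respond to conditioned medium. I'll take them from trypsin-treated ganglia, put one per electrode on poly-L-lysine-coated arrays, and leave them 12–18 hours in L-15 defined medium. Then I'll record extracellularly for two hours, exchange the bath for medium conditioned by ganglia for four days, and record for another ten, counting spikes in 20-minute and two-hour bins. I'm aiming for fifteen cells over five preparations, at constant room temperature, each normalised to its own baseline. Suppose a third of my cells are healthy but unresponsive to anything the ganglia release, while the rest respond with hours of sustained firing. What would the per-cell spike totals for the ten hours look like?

Isolated VD4 cells should be fairly quiet in defined medium, so the unresponsive ones will accumulate few spikes. Could the bath exchange make them look like responders? It might provoke a brief burst, but a minute or two at 1 Hz adds only about a hundred spikes. By comparison, an illustrative 0.5 Hz sustained for four hours gives 7,200, so that disturbance would hardly register. Responders will differ in onset, rate and duration, which will spread their totals widely.

I'd expect two groups: about five cells near zero or roughly five times their two-hour baseline count, and about ten far above them, probably with thousands to tens of thousands of spikes each.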